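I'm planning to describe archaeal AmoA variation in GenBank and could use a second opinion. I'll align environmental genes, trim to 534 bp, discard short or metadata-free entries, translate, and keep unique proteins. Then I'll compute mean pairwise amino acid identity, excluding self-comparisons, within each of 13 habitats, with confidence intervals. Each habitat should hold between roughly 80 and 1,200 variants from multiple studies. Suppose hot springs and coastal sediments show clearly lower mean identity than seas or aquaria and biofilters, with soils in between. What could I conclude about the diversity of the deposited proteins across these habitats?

I'll begin with what the number measures: the expected similarity of two distinct deposited proteins drawn from one habitat. Across 178 residues, each percentage point represents about 1.8 differences. The mean falls when a set contains divergent lineages in appreciable proportions, and stays high when most variants belong to one tight cluster.

My first worry is the range from 80 to 1,200 variants. More sampling certainly finds more variants, but an average over pairs does not accumulate as richness does. A random subset of 80 has the same expected mean identity as the 1,200 it came from, only with more noise. Keeping unique proteins can introduce some dependence on depth, because repeats collapse while rare variants accumulate, but it gives no general tendency for larger sets to look more divergent. If all habitats shared the same spread of variants, I would expect similar means with different interval widths.

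Could PCR or sequencing errors create the pattern? They might add roughly a residue or two to a sequence, which can inflate the count of unique proteins considerably while barely moving mean identity. They would need to be both heavy and concentrated in particular habitats to imitate lineage-level differences, which seems unlikely across multiple studies.

Primer choice and site selection also shape what reaches GenBank. That would matter for a claim about natural communities, but the question concerns the deposited proteins themselves.

With intervals that respect the fact that pairs share sequences, I would conclude that deposited unique AmoA proteins are more divergent, on average, within hot springs and coastal sediments than within seas or aquaria and biofilters, with soils intermediate. Unequal sample size is not a plausible explanation for a clear gap. I would describe this as sequence diversity across the 178-residue region, without extending it to richness, abundance or function.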